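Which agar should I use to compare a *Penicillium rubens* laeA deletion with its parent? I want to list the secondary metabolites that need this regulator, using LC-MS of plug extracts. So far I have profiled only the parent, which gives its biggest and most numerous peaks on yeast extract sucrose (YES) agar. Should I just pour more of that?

A mutant's metabolite profile shows what the regulator is needed for only on the medium used. In *Aspergillus niger*, asperrubrol, atromentin and JBIR86 require LaeA on Czapek yeast autolysate (CYA) agar but are made without it on YES. The more productive agar hides those losses, so CYA is the better single choice there. That may not carry over to your fungus, so first grow both strains on both agars and compare peak areas within each. Continue with the medium where the parent makes your compounds and the mutant's changes show clearly.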